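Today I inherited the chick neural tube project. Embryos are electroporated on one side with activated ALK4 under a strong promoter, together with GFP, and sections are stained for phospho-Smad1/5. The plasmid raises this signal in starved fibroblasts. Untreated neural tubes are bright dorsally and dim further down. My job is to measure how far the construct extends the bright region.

Measuring only expansion would miss dorsal dimming. Abundant ALK4 might draw shared type II receptors away from BMP receptors, a loss that starved fibroblasts would barely register. I need two predictions, one for what ALK4 adds and one for how much native signal remains. I will compare the two sides, checking dorsally for loss and ventrally for gain. If the GFP side dims, I will add ACVR2A, with and without ALK4. Restored staining would favor competition for that partner, although ACVR2A might simply make ALK4 more active.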